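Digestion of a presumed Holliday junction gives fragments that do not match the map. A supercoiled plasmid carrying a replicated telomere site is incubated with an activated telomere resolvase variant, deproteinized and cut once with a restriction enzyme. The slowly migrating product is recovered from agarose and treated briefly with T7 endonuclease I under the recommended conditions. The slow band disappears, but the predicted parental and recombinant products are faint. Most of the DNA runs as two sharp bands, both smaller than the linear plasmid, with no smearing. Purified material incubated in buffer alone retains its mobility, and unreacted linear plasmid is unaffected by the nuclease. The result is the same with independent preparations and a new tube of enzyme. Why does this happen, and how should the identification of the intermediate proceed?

The two bands are most likely the individual arms of a real junction. T7 endonuclease I can cut junctions made by hyperactive TelA at inverted repeats mainly into single arms, as if all four strands were cleaved, even in a brief digest. Other telomere resolvases may differ. The cause is uncertain: it may be the site's symmetry, or further cutting opposite the nicks left by resolution. Your controls argue against ordinary telomere resolution or cleavage of the unreacted site.

First check that the two sizes add up to the plasmid length and match the distances from the restriction cut to the telomere site. Single arms cannot show how the sites paired, so if you need that, digest with twofold or threefold enzyme dilutions down to about 1:100, sampling at 1, 3 and 10 minutes into EDTA and SDS. There are three possibilities:

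- If the predicted products appear early and give way to the small bands, the cause is secondary cleavage. Use a dose that leaves about half the slow band intact.
- If the arms appear from the outset, the junction can still be intact. To check for unsealed strands, run undigested material on an alkaline gel, where arm-length strands reveal existing breaks. Making the site's center asymmetric does not reliably restore the predicted products.
- Less likely, the slow species is a single plasmid with a hairpin or other branched structure at the site, which would also yield only arms. React two plasmids of different sizes together, since a true intermolecular junction should give an additional mixed species.

For independent confirmation, use RuvC, which is much less prone to cutting nicks and mismatches, although it needs its preferred sequence within reach of the branch point. Include a cleavable synthetic junction as a positive control. If that fails, electron microscopy can show the four arms directly.

Keep the purified DNA cool and include magnesium to slow branch migration. If the sizes match, keep Holliday junction as your working assignment, although the digest alone does not prove it.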